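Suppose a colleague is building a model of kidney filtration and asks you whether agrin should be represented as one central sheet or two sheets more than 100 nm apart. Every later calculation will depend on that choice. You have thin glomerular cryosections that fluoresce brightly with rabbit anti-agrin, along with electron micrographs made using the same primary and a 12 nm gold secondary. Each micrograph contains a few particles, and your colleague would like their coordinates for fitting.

Most people would fit those coordinates, but so few particles cannot distinguish one sheet from two. Gold secondaries can miss most of the protein in dense matrix, probably because they penetrate less readily than fluorescent antibodies.

Before anyone models anything, label fresh sections in three layers. Apply the rabbit primary, then unconjugated goat anti-rabbit, then gold anti-goat, with washes after each. The middle antibody acts as a bridge and may offer more sites that gold can reach. Support for this is limited, so check that counts rise above your original labeling while no-primary sections stay clean. Then fit the profile.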